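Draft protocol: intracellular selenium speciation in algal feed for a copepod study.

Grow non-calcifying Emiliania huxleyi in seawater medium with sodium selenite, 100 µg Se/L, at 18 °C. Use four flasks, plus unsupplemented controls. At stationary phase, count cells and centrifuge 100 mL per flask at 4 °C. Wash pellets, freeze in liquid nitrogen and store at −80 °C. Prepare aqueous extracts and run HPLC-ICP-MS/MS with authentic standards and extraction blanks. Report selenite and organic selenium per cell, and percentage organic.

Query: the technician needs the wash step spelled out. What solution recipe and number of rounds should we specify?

The wash must remove external selenite without releasing soluble selenium from the cells. Pure water or dilute buffer would risk osmotic rupture, so the solution should be near seawater strength. The strain is non-calcifying, which removes any need for acid to dissolve coccoliths. Dissolved carryover is also manageable: 50 µL of trapped medium holds at most about 5 ng of selenium, and each 10 mL rinse dilutes that roughly two hundredfold.

Adsorbed selenite is harder to dismiss. Iron in seawater media can precipitate as oxyhydroxides, which coat cells or pellet with them, and selenite binds these solids strongly. Chloride and sulfate displace it poorly. Each harvest starts from 10 µg of selenium, so retention of just one percent would contribute 100 ng, potentially rivaling the cellular pool. Any released during extraction would be reported as intracellular selenite and lower the percentage organic. Neither unsupplemented cultures nor extraction blanks would reveal this.

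The size of that bias depends on the iron content and pH of the medium, so it is a credible risk rather than a certainty. Since the claim is specifically intracellular, a wash that dissolves surface iron is justified.

Specify 100 mM sodium oxalate, 50 mM disodium EDTA, 300 mM NaCl and 10 mM KCl, adjusted to pH 7 with NaOH. Gently resuspend each pellet in 10 mL for five minutes and centrifuge at 4 °C, for two rounds in total. Follow with two quick 10 mL rinses in chilled, selenium-free artificial seawater at culture salinity, then drain and freeze. Because chelators can stress naked cells, first compare this sequence with four seawater rinses on a split sample. Lower selenite with unchanged organic selenium per cell would support selective surface removal, whereas loss of organic selenium would indicate leakage and call for shorter exposure.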